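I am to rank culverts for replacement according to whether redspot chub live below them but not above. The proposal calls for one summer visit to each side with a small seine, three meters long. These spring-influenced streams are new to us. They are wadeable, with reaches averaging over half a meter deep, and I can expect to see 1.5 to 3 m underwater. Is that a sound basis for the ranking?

My ranking rests on upstream absences, and this net could make a passable culvert look like a barrier. In streams like ours, snorkeling typically finds open-water minnows two to three times as often as a small seine.

Should I reserve the murky crossings for netting? No, the seine's detection drops there too. Snorkeling may remain better to roughly 1 m visibility, but I have little evidence near that limit.

I'll revise the proposal to snorkel both sides wherever a horizontal Secchi reading exceeds 1 m. As we don't know these streams, I'll also seine some crossings, particularly the murkiest.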